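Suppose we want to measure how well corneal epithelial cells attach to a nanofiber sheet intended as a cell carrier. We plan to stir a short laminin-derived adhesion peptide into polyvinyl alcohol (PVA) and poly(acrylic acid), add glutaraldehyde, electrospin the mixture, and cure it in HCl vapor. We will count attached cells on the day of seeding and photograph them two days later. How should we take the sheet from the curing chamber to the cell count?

Most of you would start by soaking it in water. But short peptides blended into these fibers leach into water over about a day. You get a sheet that looks perfect under the microscope, with cells that clump or fall off. Stabilizing the fiber has not secured the peptide.

So make the first bath after curing 1 M NaOH, for 12 hours at room temperature. Then wash with culture medium until the medium's pH stays normal. The peptide stays in the membrane, and cells adhere better as a result. How the alkali holds it there is unknown.

This works for several short peptides and cell types, but our peptide might be sensitive to alkali, so we build in a test. Make sheets with and without peptide, give each kind either water or NaOH, and wash all four groups to the same pH. A few hours after seeding, shake at 50 rpm for 10 minutes before counting, since undisturbed wells can hide the difference. If peptide plus NaOH beats both the water-soaked peptide sheet and NaOH-treated plain PVA, that is our carrier.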